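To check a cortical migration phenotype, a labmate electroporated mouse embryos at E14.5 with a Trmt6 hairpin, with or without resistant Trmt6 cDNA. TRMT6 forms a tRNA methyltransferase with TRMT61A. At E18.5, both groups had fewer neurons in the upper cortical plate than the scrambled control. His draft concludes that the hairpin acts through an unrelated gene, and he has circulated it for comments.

That conclusion is premature. TRMT6 needs TRMT61A to function, and the endogenous supply, although untargeted, may be too small to support the added protein. Repeat the knockdown with both cDNAs expressed in the same neurons. Include empty vector, each subunit alone and the scrambled control, and compare each rescue with both knockdown and control. Recovery with only the pair would support a specific defect. This behavior is not established for every complex, so it needs testing here, but failure of TRMT6 alone does not prove an off-target effect.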